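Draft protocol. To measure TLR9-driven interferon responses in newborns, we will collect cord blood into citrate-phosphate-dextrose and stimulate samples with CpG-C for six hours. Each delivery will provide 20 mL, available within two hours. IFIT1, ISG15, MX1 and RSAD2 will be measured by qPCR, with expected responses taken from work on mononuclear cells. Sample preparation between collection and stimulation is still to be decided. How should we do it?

Comments. Volume often limits newborn studies, but 20 mL is ample. The open step matters because it decides whether your sample resembles the one behind your expectations. Skipping a purification leaves components that may alter a reagent's effect, depending on its chemistry. Simply diluting the blood could therefore give a low response that you would mistake for neonatal immaturity.

In adult acid-citrate-dextrose blood at six hours, the oligonucleotides CpG-C and ORN-8L can elicit mainly IL-1/NF-κB genes without interferon, while the small molecules R837 and R848 elicit interferon signatures. The mechanism is unknown and published results conflict. With your donors and anticoagulant, it is a possibility to test.

1. Use washed mononuclear cells by default, since the question requires TLR9.
2. Split the first few collections, and titrate CpG-C in those cells and in blood diluted 1:1 in RPMI.
3. Include unstimulated, R848 and recombinant IFN-α wells.
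4. Score IL1B, IL6 and TNF separately from the interferon genes.
5. Switch to whole blood only if CpG-C demonstrably induces the interferon set there.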